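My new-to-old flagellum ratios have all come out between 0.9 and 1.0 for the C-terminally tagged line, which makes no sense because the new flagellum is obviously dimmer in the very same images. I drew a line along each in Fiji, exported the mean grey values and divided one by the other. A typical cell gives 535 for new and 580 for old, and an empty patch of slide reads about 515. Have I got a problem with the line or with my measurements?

The problem is in your measurements: you need to subtract the background before dividing. Your typical new flagellum is 535 minus 515, or 20, and the old one is 580 minus 515, or 65. That gives a ratio of about 0.31, which agrees with what you see. Most of each raw value is background, probably largely camera offset, and that pushes every ratio towards one. Nothing here suggests a fault in the cell line.

You can rescue the existing spreadsheet by subtracting a blank reading from each image. For final numbers, I'd use local background, since the cell body adds fluorescence that empty slide doesn't. With a signal of only 20, a five-count error in the new flagellum's background moves the ratio to 0.23 or 0.38.

Set the line width to cover the flagellum, usually three to five pixels, and keep it the same throughout. Save each line in the ROI Manager, then shift a copy just beside the flagellum onto comparable background and subtract that mean. Use the original images, with both flagella in focus, and avoid stretches where they overlap. Stick with mean intensity, because total intensity would make the new flagellum look weaker just for being shorter. Calculate a ratio for each cell, and keep any slightly negative values, since dropping them biases the result upwards.

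Measure some untagged cells at the same settings to see how much of those 20 counts is autofluorescence. If they come close, try detergent-extracted cytoskeletons, provided your protein survives extraction. If the readings are merely noisy, increase the exposure two to four times, and find cells in phase to limit bleaching.

Record the new flagellum's length while you have the lines drawn. Plotting the corrected ratio against it will show whether the protein catches up during growth or stays low until later.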